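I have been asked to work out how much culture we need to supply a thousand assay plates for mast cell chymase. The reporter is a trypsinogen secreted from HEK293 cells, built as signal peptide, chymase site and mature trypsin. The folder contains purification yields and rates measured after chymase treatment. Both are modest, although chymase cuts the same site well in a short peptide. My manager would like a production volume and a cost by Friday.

I could divide the activity we need by the activity per litre, but that might mean scaling up a poor scaffold. This construct has lost trypsinogen's acidic propeptide. Without it, expression can fall, and activity after activation can be roughly fourfold lower. Our low yield and low activity per milligram both fit, since a milligram of protein need not be a milligram of activatable zymogen.

So I need a second construct before I can quote. It will run signal peptide, entire native propeptide, chymase site, mature trypsin and C-terminal tag. Chymase must cut exactly at the mature N-terminus, which will remove the propeptide too.

The evidence for this design is narrow and may not extend to chymase, so I will express both versions side by side. I will record yield and activity per milligram separately, using time courses with and without chymase. I must also confirm that our samples lack enterokinase, which could activate the new version.

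Then the litres required will be the total activity needed divided by the product of milligrams per litre and activity per milligram, using the better construct. Friday's figure will be provisional.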